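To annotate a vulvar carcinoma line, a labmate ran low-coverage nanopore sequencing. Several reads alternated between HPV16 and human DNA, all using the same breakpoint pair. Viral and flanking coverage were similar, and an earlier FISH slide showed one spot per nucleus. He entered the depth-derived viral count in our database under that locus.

That entry may credit the locus with copies from a separate virus-only array. Even long reads can miss its two host junctions, and neither one spot nor similar coverage excludes it.

He should blot a single-cutter digest with a viral probe, checking separately for episomes with a noncutter. Tandem copies run at 7.9 kb, and total copies × the fraction of signal in junction bands estimates the mapped array. Fiber-FISH with viral and flanking probes should confirm the split, counting virus-only fibers too. Meanwhile, he should label his number as copies per cell.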